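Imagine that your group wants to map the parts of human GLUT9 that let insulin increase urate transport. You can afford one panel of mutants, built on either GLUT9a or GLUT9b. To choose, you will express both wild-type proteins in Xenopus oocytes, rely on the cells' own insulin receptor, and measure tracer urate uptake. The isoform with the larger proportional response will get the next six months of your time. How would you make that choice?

Most of you would reach for ND96, and you would pick GLUT9b, because GLUT9a gives no detectable insulin response in that solution. Now take away its potassium, a mere 2 mM. Insulin roughly triples GLUT9a uptake, and GLUT9a becomes the leader in fold change. Your six months hinge on the buffer. We don't know why. Stronger receptor signaling is one untested idea, and a lower starting rate with more room to rise is another.

So here is what you do. Inject one batch with GLUT9a cRNA, GLUT9b cRNA or water. Let the cells express in ND96, since days without potassium would drain their ion gradients. For the experiment itself, mix 98 mM NaCl, 1.8 mM CaCl₂, 1 mM MgCl₂ and 5 mM HEPES, at pH 7.4. Divide each group in two, and give one half 1 μM insulin. Carry out both the treatment and the uptake in this potassium-free solution at about 25°C. That is the step you must remember.

Stop uptake while it is still linear with time, wash the cells and count them. From each group, subtract the water-injected value for the same treatment. Then work out two numbers. Treated divided by untreated gives your fold change, and treated minus untreated gives your absolute increment.

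Why do you need both? The isoforms start about level in ND96, but without potassium, GLUT9b starts nearly three times as high as GLUT9a. A smaller multiple of that bigger baseline can still represent a lot of urate. Show your group both numbers, and tell them that the ranking belongs to this particular, unphysiological buffer.

You wanted the larger proportional response to dissect. Build the panel on GLUT9a, and test the mutants without potassium, with wild type alongside every time.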